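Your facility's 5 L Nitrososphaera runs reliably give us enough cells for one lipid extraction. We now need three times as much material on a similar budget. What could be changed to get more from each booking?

I would switch to fed-batch operation and aim to oxidize three to four times as much ammonium per run, since biomass roughly follows ammonia consumed and medium is cheap. If runs currently use 2 mM, start there and add 2 mM portions before each is exhausted, up to 6 to 8 mM in total. Hold pH near 7.5 and supply CO2 or bicarbonate. Raise pyruvate too, since it is used up scavenging the peroxide the cells produce. The exact minimum is uncertain, but a working rule is at least half the cumulative ammonium, so 4 mM for 8 mM. If it runs short, growth can stop while nitrite keeps rising, so check protein or cell counts through to harvest, ideally in a bottle trial first. Watch for bacteria, which extra pyruvate encourages.

If runs already reach high nitrite with enough pyruvate, repeated harvesting is better. Remove 80 to 90% in late exponential phase, refill with warm medium and pool three or four harvests. Each regrowth takes only two to three doublings, with little lag and no new setup. If you pay by the day, bring an active 10% inoculum and use the harvested culture to seed inexpensive static bottles in your own incubator.

Check recovery too, because these tiny cells pellet poorly. Count the supernatant, and use 0.1 or 0.2 µm filtration if losses are substantial. If you only need core lipids, direct acid hydrolysis of the cells usually recovers more than Bligh and Dyer extraction, although it destroys headgroups.

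Keep temperature and harvest phase consistent, as both affect lipid composition, and store harvests at minus 80 °C until pooling.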